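Judging by a faint band, you might decide that the mouse protein TMC1 hardly reaches the cell surface, even when it does. The usual test attaches biotin to lysines exposed outside the cell, and this protein's lysines are probably pressed against the membrane or tied up in salt bridges. Its close relatives label well.

Success with one version of a thing, in other words, doesn't show that a label can reach a slightly different version.

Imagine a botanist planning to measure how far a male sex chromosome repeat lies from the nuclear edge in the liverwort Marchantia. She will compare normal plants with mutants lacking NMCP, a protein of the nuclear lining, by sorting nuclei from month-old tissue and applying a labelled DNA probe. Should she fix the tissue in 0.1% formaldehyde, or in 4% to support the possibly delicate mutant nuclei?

She too is counting on equal access in two near relatives. Her probe stands where the biotin stood, the repeat replaces the lysines, and formaldehyde's crosslinks may supply the obstruction, although that mechanism is untested. The analogy can't say which plant will suffer, but in Marchantia it is the mutant. Fixation that works for normal plants can leave it with no signal, despite the repeat's many copies. At 4% she risks handsome nuclei with nothing to measure.

She should start both at 0.1%. Since support for that figure is only qualitative, she should try 0.3% and 1% alongside, then settle on one concentration that keeps nuclei intact and reveals the locus in a high, similar share of both.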